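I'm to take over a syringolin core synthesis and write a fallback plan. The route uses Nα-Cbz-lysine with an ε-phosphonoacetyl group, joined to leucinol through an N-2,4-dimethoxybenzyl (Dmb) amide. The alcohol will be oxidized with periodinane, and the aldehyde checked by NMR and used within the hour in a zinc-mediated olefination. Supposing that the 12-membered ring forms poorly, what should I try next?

I'd ordinarily blame an amino aldehyde that had spoiled in storage, but ours will be fresh and checked. What catches my eye is how much is packed around the carbon that must be attacked. Two ends can be held close and still fail to join if a neighbouring group stands between them.

On our aldehyde's α-carbon I count an isobutyl group and a tertiary amide bearing Dmb. The corresponding benzyl compound fails to cyclize, probably because hindrance overwhelms the help with folding. That is narrow evidence, so for isobutyl I have a strong suspicion only. Lingering aldehyde would support it. I could otherwise lose weeks screening bases when the fault lies in the substrate.

My fallback is therefore to relocate Dmb to the lysine ε-nitrogen, where closures generally give 80–90% or so. This means returning to Nα-Cbz-lysine, since the reductive amination has to precede phosphonoacetylation. I'll use 1.3 equivalents of 2,4-dimethoxybenzaldehyde with NaBH₃CN and acetic acid in methanol, at 40 °C overnight. Then I'll acylate, couple plain leucinol, and oxidize and cyclize under unchanged conditions, so that any improvement can be credited to the new position.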